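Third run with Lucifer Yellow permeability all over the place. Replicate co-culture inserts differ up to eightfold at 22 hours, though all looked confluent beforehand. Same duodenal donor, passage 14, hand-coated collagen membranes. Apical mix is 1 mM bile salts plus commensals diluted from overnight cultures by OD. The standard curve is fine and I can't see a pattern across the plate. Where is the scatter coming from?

Most likely the inserts differ before you add anything. A monolayer can look confluent yet have pinholes or a lifted rim that dominate Lucifer Yellow flux, especially on hand-coated membranes. Coat from one master mix, seed a well-dispersed, counted suspension, and only use inserts whose TEER has plateaued within about 20% of the batch median.

Next I'd suspect uneven bacterial growth, as small differences compound over 22 hours. OD errors mainly explain variation between runs, but clumping and settling can separate replicates. Use washed, log-phase cultures in one mix and resuspend between inserts. Bile may amplify existing leaks, particularly if your strains deconjugate it. The third candidate is tip damage during washes, so leave a little liquid behind and stay off the membrane.

One plate should distinguish these. Run four to six inserts each with medium, bile alone and the full mix, measuring Lucifer Yellow in every insert before treatment and at 22 hours, along with final apical pH and CFU. If the early leakers finish worst, it's the monolayers. Scatter confined to colonised wells and tracking CFU or pH is bacterial, while new scatter in medium alone suggests handling.

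If leaks track CFU, 1 mM bile may be too little to restrain growth, so compare 1, 2 and 4 mM in colonised wells, at 4:1 bile salt to phosphatidylcholine. Don't lower the dose just because bile-only wells leak, since commensals can lessen bile toxicity when the apical side is hypoxic.

Stain the worst inserts for nuclei and ZO-1 and inspect the whole rim. If you find bare patches despite careful coating, switch to precoated inserts.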